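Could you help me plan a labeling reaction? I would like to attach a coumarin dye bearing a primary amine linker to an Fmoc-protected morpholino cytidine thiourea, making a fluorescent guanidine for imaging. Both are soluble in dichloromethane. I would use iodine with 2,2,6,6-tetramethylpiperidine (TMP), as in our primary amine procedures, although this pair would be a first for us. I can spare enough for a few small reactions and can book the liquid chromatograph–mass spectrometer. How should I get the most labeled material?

Spend your spare material on choosing the base. With iodine in dichloromethane, Fmoc-protected morpholino thymidine thiourea and morpholino uridine give less guanidine when TMP is used, because TMP adducts become the major side products. Excess N-ethylmorpholine (NEM) raises that yield and preserves Fmoc. Your primary amine might outcompete TMP, but that needs checking for a new pair, since any adduct would cost you thiourea.

1. Set up two small reactions in dry dichloromethane, starting with 1.1 equivalents of dye and 1.2 of iodine.
2. Add your usual TMP to one and 10–20 equivalents of NEM to the other, then add 1 equivalent of thiourea.
3. Analyze the crude mixtures at 15, 30 and 60 minutes, comparing product areas against an internal standard.
4. Search for neutral masses of thiourea + dye − 33.99 Da for product and thiourea + 107.16 Da for adduct. Fmoc loss subtracts 222.07 Da.

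Should both fail without adduct, examine solubility, water and activation. Leave your successful procedures alone. For this dye, adopt NEM if it clearly wins, and stay with TMP if the yield is good and adduct is scarce.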